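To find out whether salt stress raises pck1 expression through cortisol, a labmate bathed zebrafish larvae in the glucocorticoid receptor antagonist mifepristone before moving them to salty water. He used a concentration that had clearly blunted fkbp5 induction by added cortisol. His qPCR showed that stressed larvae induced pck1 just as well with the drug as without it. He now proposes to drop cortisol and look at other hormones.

Dropping cortisol is premature, because the fkbp5 result does not show that pck1 was blocked. If pck1 saturates at much lower cortisol levels, leftover receptor activity could induce it fully. He should map pck1 against cortisol dose, choose a fully inducing dose that covers stress exposure, and increase mifepristone until pck1 itself stays near resting levels in healthy larvae. He should then repeat the salt challenge at that concentration, with the cortisol control alongside. If no tolerated concentration blocks cortisol-induced pck1, the negative result leaves cortisol's role open.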